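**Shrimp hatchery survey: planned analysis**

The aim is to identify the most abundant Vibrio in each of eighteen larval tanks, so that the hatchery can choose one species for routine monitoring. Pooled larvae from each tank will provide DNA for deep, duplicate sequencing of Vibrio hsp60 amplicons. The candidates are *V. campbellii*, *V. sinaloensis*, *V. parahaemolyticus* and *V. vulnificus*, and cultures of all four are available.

Any ranking will depend on controls of known composition. Counted cells of the four candidates will be combined in equal and unequal proportions, in replicate, and processed with the larval extraction and PCR protocol. Neither depth nor duplicate agreement can substitute for this.

The reason is that reads can reverse the true order. Among cultured vibrios, *V. sinaloensis* reads severalfold low and *V. campbellii* about right, whereas *V. vulnificus* at one cell in ten appears a little over twice as common as it is. Halving *V. vulnificus* would not calibrate such a spread. These tendencies come from a single protocol and may differ in larvae.

Should the controls show consequential distortion, we will trial the following calculation.

- Each efficiency equals read share divided by cell share in the equal mixture.
- Each tank's read shares are divided by their efficiencies, then scaled to total one.
- Species without controls are assigned a range of efficiencies.

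If this reproduces the unequal mixtures, we will offer a tentative ranking, since accuracy in larvae remains untested. If not, we will name no dominant species and tabulate read shares, flagging *V. vulnificus* and any *V. cholerae* as potentially too high.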